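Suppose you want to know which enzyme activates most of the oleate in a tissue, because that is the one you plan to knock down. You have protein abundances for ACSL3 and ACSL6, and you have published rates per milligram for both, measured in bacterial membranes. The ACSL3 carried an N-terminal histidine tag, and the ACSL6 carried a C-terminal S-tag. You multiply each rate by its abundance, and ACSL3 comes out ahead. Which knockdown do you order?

Those rates come from engineered proteins, tagged wherever was convenient. But a C-terminal tag can leave ACSL6 working at about a tenth of its N-terminally tagged rate, with perfectly respectable curves. Your ranking could be backwards. So before ordering, express each enzyme separately with an N-terminal tag and its native C-terminus. Subtract the empty-vector rate, divide by enzyme amount, and rank them again. Don't just multiply by ten, because the evidence is limited and labs disagree. Check the published construct and untagged enzymes alongside, and trust the untagged values.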